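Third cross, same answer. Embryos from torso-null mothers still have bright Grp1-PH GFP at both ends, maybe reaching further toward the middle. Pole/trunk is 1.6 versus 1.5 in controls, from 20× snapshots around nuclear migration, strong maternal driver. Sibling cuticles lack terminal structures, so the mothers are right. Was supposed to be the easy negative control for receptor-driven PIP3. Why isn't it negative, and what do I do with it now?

Strongly expressed Grp1-PH can stay bright at both poles, and even spread, without Torso, so pole/trunk can hide a real decrease. The probe may bind other lipids when PIP3 is scarce, though that's unproven. At 20× you also include membrane folds and the yolk-free cytoplasm, which changes around nuclear migration. With three crosses and the right cuticles, I'd stop crossing.

Instead, measure individual pole buds. Mount embryos with a histone marker posterior end down, and take 20 µm confocal stacks at 60×, in 1 µm steps every 30 seconds. Average the buds' membrane-to-cytoplasm ratios per embryo, and plot the 300 seconds up to cycle 10 metaphase. Plan to compare genotypes at metaphase: Germ cell-less already degrades most Torso in these buds, so earlier frames may show no difference. Use true wild type as the baseline and gcl mutants as a high-PIP3 control, and treat the ratios as relative.

To check geometry and cytoplasm, image untargeted GFP and a general membrane marker the same way, or a lipid-binding mutant of Grp1-PH if available. Recheck the pattern and timing with a weaker driver. For a negative control, inject wortmannin or deplete PI3K maternally. Signal that disappears suggests real PIP3, which is Torso-independent if the nulls have it too, while signal that survives effective inhibition suggests off-target binding.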